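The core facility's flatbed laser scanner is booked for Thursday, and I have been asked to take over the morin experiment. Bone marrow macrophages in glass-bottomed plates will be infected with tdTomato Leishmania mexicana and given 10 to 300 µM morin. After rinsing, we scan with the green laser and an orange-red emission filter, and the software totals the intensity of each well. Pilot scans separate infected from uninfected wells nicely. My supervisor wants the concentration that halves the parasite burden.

A whole-well total cannot tell me what emitted the light, so the scanner shares a plate reader's weakness. Morin is a flavonol aglycone. From tens of micromolar upward, these can leave red background in macrophage cultures that rinsing and blank subtraction may fail to remove. It would pass for living parasites and make morin look weak. My IC50 therefore needs to come from stained amastigotes, and I must seed chamber slides with the plates.

First I will pick the endpoint from an untreated time course. I expect to treat for 48 hours, but the signal can fade after day two of infection. Slides and plates will get the same infection, doses, vehicle and miltefosine controls.

I will fix the slides, stain with Diff-Quik, and score 200–500 macrophages per culture with the oil objective. Percent infected times mean amastigotes per infected cell gives my infection index. Nonlinear regression of 100 × (1 − treated index/vehicle index) on dose gives the IC50.

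Which scans can I keep? The evidence on thresholds is thin and may not transfer to these optics, and light from retained compound is only the probable explanation. I need rinsed, uninfected macrophages at each morin dose, as wells without cells would miss whatever cells retain. I will drop any dose where those controls exceed vehicle variation or infected wells get brighter with dose.

For the rest, I will correct for background and compute 100 × (1 − treated signal/vehicle signal). Unless those values span 50%, I will list them without a fit. I will believe a correction of the dropped doses with matched cell blanks only if it reproduces the counts.

Two checks remain. Scans and slides should agree for miltefosine, though that vouches only for the reporter. I also need a macrophage CC50 at the same exposure, since a CC50/IC50 near or below one could mean morin is simply harming the host.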